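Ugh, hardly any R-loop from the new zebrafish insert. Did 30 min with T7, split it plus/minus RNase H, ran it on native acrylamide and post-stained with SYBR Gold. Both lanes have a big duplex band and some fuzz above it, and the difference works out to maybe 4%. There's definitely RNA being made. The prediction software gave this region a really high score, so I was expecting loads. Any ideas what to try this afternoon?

Check the insert's orientation first. T7 must make the G-rich RNA, and the software may have scored the opposite strand. If it's backwards, PCR the promoter onto the other end.

If it's right, suspect the readout. SYBR Gold also stains free RNA, which could hide a shift, so 4% may be noise. This afternoon, repeat alongside a known positive and a no-T7 control. Split for RNase H, then add NaCl to 0.5 M and digest with about 1 µg/mL RNase A for 15 minutes at 37 °C (the salt protects hybrids). Finish with proteinase K and load without heating.

A transcription-dependent band in both halves could still be R-loop, since G-quadruplexes may slow RNase H. Labs differ on this, so check whether longer digestion at 37 °C clears it.

If only the positive shifts, try the insert in a supercoiled plasmid on agarose, staining afterwards. Short linear templates often give little R-loop, and prediction scores don't measure yield.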